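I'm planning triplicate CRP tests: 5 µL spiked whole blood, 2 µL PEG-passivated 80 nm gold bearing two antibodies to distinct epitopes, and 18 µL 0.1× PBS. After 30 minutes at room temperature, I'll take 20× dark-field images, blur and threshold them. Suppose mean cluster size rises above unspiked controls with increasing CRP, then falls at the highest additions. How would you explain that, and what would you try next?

I picture myself as a CRP pentamer in that drop of blood. When the diluent arrives, my surroundings fall to roughly a third of normal tonicity, and most red cells swell and burst within minutes. Does that harm me? The pH stays near neutral and there is still enough salt for antibody binding, so I remain recognisable. The ghosts scatter weakly compared with 80 nm gold, and the unspiked controls contain the same debris, so lysis mostly clears the view.

Over the next minutes I meet a gold particle and bind. If CRP is scarce, neighbouring particles have vacant antibodies, and I bridge to one through another epitope. More molecules like me make larger clusters. In great excess, however, we coat the particles before the slower gold can collide. My exposed epitopes then find few free antibodies, and at 30 minutes I am still on a single particle or small cluster.

Could I instead be in a huge aggregate that settles and misses the transfer? Small gold clusters sink only a fraction of a millimetre in that time, so this would require extensive aggregation, and gentle resuspension should reveal it.

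I would read the rise and fall as bridging followed by antigen excess, the hook effect. Next I would run the high samples neat and prediluted tenfold and a hundredfold in unspiked blood, keeping the assay volumes fixed. Larger clusters after dilution would confirm it, and more gold should shift the peak to higher CRP. For unknowns, I would use two dilutions and quantify on the rising limb.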